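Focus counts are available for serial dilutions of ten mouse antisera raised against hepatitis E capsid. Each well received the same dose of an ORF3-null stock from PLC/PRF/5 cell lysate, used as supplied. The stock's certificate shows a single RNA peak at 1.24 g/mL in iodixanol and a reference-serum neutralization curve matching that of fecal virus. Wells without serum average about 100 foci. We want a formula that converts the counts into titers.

Let N₀ be the count without serum, and let s(d) be the fraction of accessible particles remaining infectious at reciprocal dilution d. If a fraction e is hidden inside membranes, the expected count is approximately

N(d) = N₀[e + (1 − e)s(d)].

When e approaches one, no serum can halve the count. This is the difficulty with PLC/PRF/5 supernatants, including ORF3-null ones, which need 1% sodium deoxycholate for 2 hours at 37°C and then ultrafiltration.

Neither the knockout nor a lysate origin would establish that e is small. This stock, however, is already dense and is neutralized as readily as naked fecal virus. We can set e to approximately zero, omit detergent and use the ordinary relation s(d) = N(d)/N₀.

Neutralization is then p = 1 − N(d)/N₀. Choose adjacent dilutions d₁ and d₂ with p₁ above 0.5 and p₂ below it. Interpolating on a logarithmic scale gives the titer T:

log T = log d₁ + [(p₁ − 0.5)/(p₁ − p₂)] × log(d₂/d₁).

Report T as anti-capsid neutralizing activity, or give a bound if the curve never crosses 0.5.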